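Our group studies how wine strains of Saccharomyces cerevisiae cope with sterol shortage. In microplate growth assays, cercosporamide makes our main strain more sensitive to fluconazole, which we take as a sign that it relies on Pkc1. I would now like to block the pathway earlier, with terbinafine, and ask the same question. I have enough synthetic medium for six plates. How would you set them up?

The usual approach is to keep the inhibitor and swap the antifungal, but that assumes compatibility is shared across a pathway. In Candida albicans, cercosporamide enhances fluconazole yet can fail with terbinafine, although Pkc1 supports tolerance to both. It reportedly even makes hypersensitive mutants resistant to terbinafine. An unchanged curve could therefore mislead you.

Build the experiment around staurosporine. The evidence is limited and comes from another species and medium, so establish dose and compatibility yourself.

Spend one plate on twofold dilutions of staurosporine, from about 5 to 1,000 ng/mL, and choose the highest that leaves roughly 90% of growth. Use three plates for replicate terbinafine gradients with and without that dose. Subtract blanks, divide by the matching terbinafine-free wells, and compare the lowest concentrations that cut growth by 80%.

Use the fifth plate to confirm that staurosporine enhances micafungin, and the sixth to see whether it rescues a terbinafine-hypersensitive strain, if you have one. Rescue would make a negative result uninformative. Sensitization would support a role for Pkc1, pending genetic confirmation, since staurosporine also blocks other kinases.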